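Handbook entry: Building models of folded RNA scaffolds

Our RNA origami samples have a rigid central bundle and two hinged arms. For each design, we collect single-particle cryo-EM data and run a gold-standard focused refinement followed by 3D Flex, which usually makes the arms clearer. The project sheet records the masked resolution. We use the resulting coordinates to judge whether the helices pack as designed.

1. Compute Fourier shell correlations from both jobs' unfiltered half-maps, unmasked and with one tight mask. The recorded resolution is insufficient because the halves in 3D Flex share a deformation model, and masking can hide any solvent noise it has correlated.

2. Above all, examine the unmasked tail up to Nyquist. A shelf or rise missing from the focused job points to overfitting, so log where it starts. Its prevalence is unknown, so test every design.

3. Compare density and local resolution for the bundle and each arm, since they may benefit unequally. Better density with a tail near zero permits refinement against the flexible map to local resolution.

4. With a suspect tail, use that map solely for arms resolved clearly more coarsely than the onset. Low-pass filter to their local resolution to remove the doubtful detail, and fit distance-restrained helices without interpreting individual bases. Refine the whole RNA against the focused map with reference restraints.

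5. Verify the helix fits and the model's Fourier shell correlation with the focused map. Record both half-map curves and each region's source so others can judge the packing.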